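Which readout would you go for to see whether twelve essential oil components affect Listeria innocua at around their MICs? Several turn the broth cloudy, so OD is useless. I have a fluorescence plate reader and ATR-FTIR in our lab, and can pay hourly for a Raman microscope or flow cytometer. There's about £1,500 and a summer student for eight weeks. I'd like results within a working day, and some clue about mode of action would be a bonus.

I'd use resazurin on your fluorescence plate reader. It tolerates cloudiness far better than OD, costs pennies per well and is easy for a student to learn.

Run twofold dilutions from a quarter to four times the expected MIC, with about 5 × 10⁵ CFU/mL in BHI or TSB and no more than 1% DMSO. Establish MICs once with an overnight incubation, adding dye at the end. For same-day results, expose about 10⁷ CFU/mL for two hours at 37°C, add resazurin to 20 µg/mL and follow fluorescence at 560/590 nm for an hour or two. The heavier inoculum may shift the effective concentration.

Include solvent controls, killed cells and cell-free wells with each compound to catch dye interference. Seal the plates and separate the compounds, because their vapours can inhibit neighbouring wells. Repeat on three days, and spot onto agar to distinguish inhibition from killing.

For mechanism, add a propidium iodide plate using washed cells in buffer, since many of these compounds damage membranes. DiSC3(5) can reveal depolarisation without gross leakage. Allow roughly £600 for dyes and consumables.

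ATR-FTIR on washed pellets is worthwhile in the final weeks for grouping compounds by response, though residual oil can contribute bands. Pay for flow cytometry only if you need to resolve injured subpopulations in your best two or three. I'd skip Raman here.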